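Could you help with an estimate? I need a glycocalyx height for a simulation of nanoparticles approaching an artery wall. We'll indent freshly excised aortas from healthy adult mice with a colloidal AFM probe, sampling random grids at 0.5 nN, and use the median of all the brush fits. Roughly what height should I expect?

Your median presumes a single kind of wall. Describe a mixture with a model for one thing, and the estimate reflects the mixing proportions, with no obvious failure. Geneticists see this when a one-expansion model dates only the dominant of two peaks in DNA differences, yet passes its test.

Excised endothelium mixes coated and bare sites, and the bare ones produce spurious short lengths with high moduli. Expect too low a height, and a simulated wall missing the gaps that particles might reach.

Classify the curves first, using a two-component Gaussian mixture on log length and log deep modulus, and see that the classes form patches. Take height only from the long, soft class. Around 0.7 µm is plausible, though the evidence is thin. Enter that class's share of sites separately, as coverage.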